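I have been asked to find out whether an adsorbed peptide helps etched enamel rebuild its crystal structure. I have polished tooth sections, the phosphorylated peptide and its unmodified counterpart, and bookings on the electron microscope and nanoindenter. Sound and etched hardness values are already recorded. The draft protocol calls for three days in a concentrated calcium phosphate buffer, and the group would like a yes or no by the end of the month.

First I will replace that buffer with artificial saliva and allow about six days. Strong supersaturation can cover every section in disordered mineral, probably because crystals form spontaneously and pile up whatever the surface carries. A good peptide would then look useless, and a little fluoride would not reliably rescue it. The buffer can stay as a comparison arm.

I will record the saliva's composition and hold each medium at 37 °C for a day without enamel. Sediment or rising extinction at 405 nm will tell me to lower calcium, phosphate or pH and check again.

My pilot needs bare and unmodified-peptide sections, which ought to gain little mineral. I will change the liquid daily and sample on days three and six. Since disordered hydroxyapatite also gives diffraction peaks, I need cross-sections showing aligned crystals continuous with the enamel. Then I will calculate hardness recovery as (treated − etched)/(sound − etched).

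Support for this schedule is narrow, so I will keep spare sections going in case only the coated ones show a thin ordered layer.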